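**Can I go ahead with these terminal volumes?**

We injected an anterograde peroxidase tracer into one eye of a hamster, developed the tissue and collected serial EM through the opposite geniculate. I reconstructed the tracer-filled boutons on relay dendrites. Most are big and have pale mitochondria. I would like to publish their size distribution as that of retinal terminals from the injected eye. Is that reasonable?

**Top answer:** Yes. Plot the volumes of all your completely reconstructed, tracer-filled boutons, including the small ones, and state that you sampled labeled terminals.

Identity becomes doubtful when size and pale mitochondria are the only evidence, because interneuron dendritic terminals (F2 boutons) can look the same. That resemblance is not found consistently across labs, so test for it if you ever classify unlabeled profiles. You selected yours by tracer carried from the eye, which establishes their origin directly. There is no need to search them for incoming synapses or trace their parent processes.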